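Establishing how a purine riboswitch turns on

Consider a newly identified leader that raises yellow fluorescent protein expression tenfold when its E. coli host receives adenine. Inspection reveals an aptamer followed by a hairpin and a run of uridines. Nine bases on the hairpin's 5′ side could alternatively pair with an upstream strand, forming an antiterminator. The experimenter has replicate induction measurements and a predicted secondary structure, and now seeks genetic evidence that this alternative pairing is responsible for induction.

An informative mutation must disable the antiterminator while sparing the terminator. A base-pair flip, in which two partners trade places across the terminator stem, appears to do exactly this. Flips are not harmless in quantity, however. As few as four at the loop end can increase readthrough without any change in pairing, GC content, or U-tract. Flipping all nine may therefore turn on a switch that was meant to be locked off. Stacking, folding kinetics, and misfolding are possible explanations, and calculated stability offers no guarantee against the effect.

The task is to find a window with enough flips to defeat the antiterminator but too few to harm termination.

1. Map the terminator pairs whose 5′ bases serve in both structures.
2. Accumulate flips one at a time from the loop end, and separately from the opposite end, which may tolerate more. Omit no early member, since the window can be as narrow as two or three flips.
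3. Give every construct, wild type included, a terminator-only control by deleting the aptamer together with the upstream antiterminator strand. Interpretation depends on these controls, and U-tract disruption cannot replace them.
4. Assay the controls beside the full switches, grown with and without adenine. Convert control fluorescence F to readthrough using (F − B)/(C − B), in which B is cellular background and C is the fluorescence of an equivalent reporter lacking the terminator.
5. Admit mutants whose readthrough remains close to wild type in light of experimental scatter and the tenfold induction.

| Full switch | Terminator alone | Interpretation |
|---|---|---|
| Always low | Normal | Loss of antitermination is supported. |
| High | Leaky | The terminator is damaged, and the model is not refuted. |
| High | Normal | An unintended upstream fold is possible. |

The argument should rest on the least altered locked-off mutants, with agreement between the two directions. Because the numerical thresholds derive from a single terminator, each new switch needs its own calibration. Where no window appears, the upstream antiterminator strand can be mutated as far as the aptamer permits. The procedure does not transfer directly to translational or Rho-dependent switches.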